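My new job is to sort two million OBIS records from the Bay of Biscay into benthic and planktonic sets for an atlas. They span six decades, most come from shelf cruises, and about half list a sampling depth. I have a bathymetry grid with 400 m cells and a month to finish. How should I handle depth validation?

One of my two classes lives exactly at the edge of what is physically possible. If both the observation and the edge are uncertain, legitimate members of that class will often appear to be beyond it. For me, that means seabed samples seeming to be underground, probably through modest position, depth or grid errors. Deleting them would give the atlas benthic gaps of my own making.

Removing everything below its pixel can take about half of the records with depths, mainly from the shelf, which would leave me only half a million to classify. Reports disagree, so I'll test a random sample before quoting a number.

I'll begin by excluding records listed below 500 m but located shoreward of that contour, expecting a fraction of a percent. Records without depths will get a zone by position and a flag. For the rest, I'll calculate d as sampling depth minus seafloor depth, and set a tolerance t from reported accuracy. Below −t is planktonic, within ±t is benthic, and above t is withheld but kept. The atlas will report the contour and pixel counts separately.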